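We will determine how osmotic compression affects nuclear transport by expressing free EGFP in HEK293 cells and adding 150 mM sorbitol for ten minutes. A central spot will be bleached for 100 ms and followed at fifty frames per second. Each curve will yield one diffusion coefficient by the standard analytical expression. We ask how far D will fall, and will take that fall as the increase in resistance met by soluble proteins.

The last sentence gives one interpretation to a parameter that can move for two reasons. Any single-population fit will register a lower rate if all members slow down, but also if a small subset becomes much slower and the rest carry on unchanged.

Sorbitol may well do the former. However, if it detains just a few percent of EGFP, those molecules will bleach heavily and recover late, which can take roughly a third off the fitted value. A fall is thus plausible, but its size could overstate the resistance felt by most proteins. That estimate rests on thin evidence, and laboratories disagree over whether free EGFP has a slow pool at all. The proposal should include its own test.

Please specify a simulation within measured nuclear boundaries that includes the 100 ms bleach and the delay to the first frame. Record the tail, as a slow pool may recover fifty times later. Fit both conditions initially with one component, and show residuals averaged across nuclei. Introduce a second only where it resolves a reproducible mismatch. The aim should then name two outcomes, the fast D and the whole-nucleus slow fraction before bleaching, each compared between conditions with its own confidence interval.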